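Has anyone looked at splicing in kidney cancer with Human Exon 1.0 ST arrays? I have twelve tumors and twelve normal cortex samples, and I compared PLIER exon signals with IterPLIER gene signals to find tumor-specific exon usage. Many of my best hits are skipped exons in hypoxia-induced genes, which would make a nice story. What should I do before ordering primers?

Recompute first, because your pipeline can manufacture that story. IterPLIER tends to stretch gene changes relative to PLIER exon changes, so exons in induced genes look skipped and those in repressed genes look included, even at strict significance cutoffs.

Summarize both exons and genes with RMA, then calculate SI = ΔE − ΔG from the log2 tumor-minus-normal differences. Plot SI against ΔG and expect almost no correlation. If about nine in ten hits point one way in induced genes and the opposite way in repressed genes, suspect an artifact. Order primers from the new list.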